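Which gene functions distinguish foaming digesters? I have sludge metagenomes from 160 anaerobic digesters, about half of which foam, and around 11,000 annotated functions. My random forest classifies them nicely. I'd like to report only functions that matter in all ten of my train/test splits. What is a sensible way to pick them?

Per split, average Gini importance across 20 forests with different seeds and validation subsets, keep functions above the sorted curve's knee, and intersect the ten lists. Be wary of substituting SHAP. One miss disqualifies a function, so shakier rankings can wipe out the overlap with no visible accuracy penalty. Not everyone sees this, so compare how often each metric selects each function on your splits.

Prune and refit up to five times. If your best-AUC round yields only a handful, read the earlier lists, since easy classification hides the loss of informative functions.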